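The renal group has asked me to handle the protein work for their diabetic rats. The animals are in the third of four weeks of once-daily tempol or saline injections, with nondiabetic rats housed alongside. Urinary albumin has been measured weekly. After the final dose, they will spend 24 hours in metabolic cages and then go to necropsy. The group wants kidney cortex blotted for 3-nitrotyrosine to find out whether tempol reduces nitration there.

A lane's signal comes from the balance between proteins being nitrated and nitrated proteins being removed. If removal is fast, ongoing disease could refill the pool once tempol clears. That explanation is untested, but the rebound does happen in inflamed mouse skin, where suppression is visible by 30 minutes and gone by the following day despite improved pathology. Our day in the metabolic cages could hide the whole effect.

I can't assume rat kidney keeps the same pace. I'll ask for a pilot with tempol and saline animals at half an hour, six hours and immediately before the next dose. If the early point shows suppression, we'll complete the main urine collection, give an additional injection, and take the kidneys 30 minutes later. Every rat, saline controls included, gets its own timer, and the cortex gets frozen at once.

I'll quantify full lanes against a loading control, first making sure that diabetes raises the signal. My report will give the time since dosing, because an early decrease wouldn't establish all-day suppression.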